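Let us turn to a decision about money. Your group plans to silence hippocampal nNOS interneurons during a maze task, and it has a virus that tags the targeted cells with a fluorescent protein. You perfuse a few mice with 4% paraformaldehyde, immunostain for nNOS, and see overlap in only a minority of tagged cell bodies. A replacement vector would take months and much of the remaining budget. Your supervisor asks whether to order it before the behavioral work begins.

That 4% perfusion should catch your eye. It can conceal nNOS in roughly half the cells you could otherwise detect, making a good vector look leaky. Before ordering, fix new tissue briefly in 1% paraformaldehyde, avoiding 4% altogether. Merely shortening the post-fix may achieve nothing. The gain is uncertain for your antibody, so stain both preparations together. For each mouse, take double-positive somata over all tagged somata, and treat that as a minimum, since some cells stain only in their processes. Then judge your vector.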